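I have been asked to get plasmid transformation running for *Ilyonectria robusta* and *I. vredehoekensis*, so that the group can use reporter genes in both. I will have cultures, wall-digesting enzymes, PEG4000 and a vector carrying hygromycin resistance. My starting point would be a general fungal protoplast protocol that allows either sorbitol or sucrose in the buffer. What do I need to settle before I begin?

I should use mannitol in both the STC buffer and the 40% PEG4000. At 200 g/L it gives these species about 10–40 transformants per 10 µg of plasmid, whereas either sugar in my general protocol leaves the plates nearly bare. I must not pick by regrowth, since *I. vredehoekensis* regenerates several times better on sucrose and still hardly transforms in it.

First I will make the solutions. A litre of STC takes 200 g mannitol, 7.352 g CaCl₂·2H₂O and 50 mL of 1 M Tris-Cl (pH 8.0), with water to volume. I can warm it to dissolve the mannitol, and I need to watch for crystals. The PEG goes into this same buffer at 40%, because both 20% and 60% give almost nothing. For recovery I need TB3, with 3 g yeast extract, 3 g acid-hydrolyzed casein and 220 g mannitol per litre.

Next I will digest 72-hour mycelium at 30 °C with 20 mg/mL driselase and 10 mg/mL lysing enzyme in NaCl osmoticum. *I. robusta* gets 2 hours and *I. vredehoekensis* gets 3. I will collect the protoplasts and bring them to 2 × 10⁷/mL in STC.

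Each tube then receives 200 µL of cells and 10 µg of plasmid, apart from one control per species without DNA. After 30 minutes on ice, I will slowly add 1 mL of PEG solution and leave the tubes on ice for another 30 minutes. The cells recover overnight in 5 mL TB3 at 20 °C.

The next day I will embed them in 20 mL TB3 containing 9 g/L agar and 10 µg/mL hygromycin B. Colonies that emerge go onto potato dextrose agar at 25 µg/mL.

My yield figure rests on a single isolate of each species, so I will count resistant colonies against the controls to see where ours fall. The first job is to make the mannitol STC.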